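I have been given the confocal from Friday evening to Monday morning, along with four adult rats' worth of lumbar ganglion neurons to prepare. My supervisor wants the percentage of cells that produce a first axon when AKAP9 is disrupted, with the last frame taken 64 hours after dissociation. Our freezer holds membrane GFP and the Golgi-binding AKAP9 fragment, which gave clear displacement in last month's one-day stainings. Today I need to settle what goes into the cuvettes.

Failure to sprout only means something in a cell that stays healthy. Our one-day stainings cannot vouch for that, and the fragment compromises survival over a weekend, so I will keep it for 24 to 36 hour assays. I will nucleofect BFP-tagged Cas9 with an AKAP9 guide before plating, alongside a non-targeting control. Protein turnover should be fast enough, but depletion is only lightly documented, so I will stain spare dishes at 48 hours. My percentage will cover living, BFP-positive cells that began without axons, with deaths listed separately and compared between groups.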